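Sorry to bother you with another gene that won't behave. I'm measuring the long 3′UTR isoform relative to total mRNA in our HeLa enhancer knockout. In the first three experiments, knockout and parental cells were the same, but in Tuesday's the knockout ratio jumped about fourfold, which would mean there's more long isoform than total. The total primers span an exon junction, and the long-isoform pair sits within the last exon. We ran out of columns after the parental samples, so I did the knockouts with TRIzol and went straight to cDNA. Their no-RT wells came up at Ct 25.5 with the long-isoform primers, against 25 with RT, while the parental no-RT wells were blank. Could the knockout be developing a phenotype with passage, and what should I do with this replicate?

This is almost certainly genomic DNA in the TRIzol samples, and it gives you no reason to suspect a passage effect. A no-RT signal only half a cycle behind means roughly 70% of your long-isoform signal comes from DNA, enough to explain most or all of the jump. The last-exon primers amplify genomic DNA while the junction pair doesn't, hence the impossible ratio.

Exclude Tuesday's measurement and record why. Don't subtract the no-RT signal, because the remainder is too small to estimate reliably.

If you have RNA left, treat both knockout and parental samples with DNase, typically for 30 minutes at 37°C. Remove the enzyme with a cleanup column or inactivation reagent, then remake the cDNA side by side. You want the no-RT wells blank or at least five cycles later than those with RT, and I'd expect the ratio to return to the parental level.

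Because the genotypes were extracted differently, treat that rerun as a check. If you need a fourth replicate, harvest both lines afresh and use one method, including DNase. With TRIzol, leave some aqueous phase behind to avoid the DNA at the interphase. Your first three experiments still stand.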